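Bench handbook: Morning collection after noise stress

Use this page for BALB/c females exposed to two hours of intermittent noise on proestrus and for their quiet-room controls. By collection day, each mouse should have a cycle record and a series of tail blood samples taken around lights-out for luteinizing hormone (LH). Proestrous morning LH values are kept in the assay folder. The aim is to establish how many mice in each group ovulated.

1. Excise both oviducts 16 to 17 hours after the expected LH peak. Leave the ovary and some uterus attached to protect the ends.
2. Inspect controls in buffered saline under magnification. Swollen ampullae with cumulus-enclosed oocytes show that your timing is right.
3. Puncture each swollen ampulla and count, since normally timed oocytes gather there.
4. **Never stop at an empty or unswollen ampulla. Tease apart the entire oviduct with fine needles.** Some stressed mice with flat evening LH carry oocytes further along, and missing them exaggerates blockade.
5. Note count, position and damage, because these determine the score. Ampullary oocytes mean approximately normal timing, and more distant ones suggest early ovulation. Two fully opened, empty oviducts mean none was detected by collection, although it might have followed.
6. Call a surge when LH exceeds the proestrous morning mean plus three standard deviations. Tabulate this against the ovulation score, because the two can disagree.
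7. Follow up apparently early cases with an earlier collection in new animals. Position is indirect evidence, observations are few, and the trigger is unknown.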